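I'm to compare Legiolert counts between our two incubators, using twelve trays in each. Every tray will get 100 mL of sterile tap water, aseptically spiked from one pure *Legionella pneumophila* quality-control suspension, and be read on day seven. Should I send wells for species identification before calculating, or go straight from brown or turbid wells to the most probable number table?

I'd be letting appearance stand for identity, which inflates a count whenever something else present can look the same. Stool DNA surveys can overcall a bile acid pathway like this, probably because bacteria without it carry similar genes. In plumbing, other bacteria can fill one outlet's Legiolert trays while another outlet gives true positives, so there I'd confirm random positive wells from every tray.

But that error needs a second organism. My water is sterile and my suspension pure, so only *L. pneumophila* is there to grow. Identification would tell me what I already know. I'll count large and small positive wells, use the table directly, and compare the incubators.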